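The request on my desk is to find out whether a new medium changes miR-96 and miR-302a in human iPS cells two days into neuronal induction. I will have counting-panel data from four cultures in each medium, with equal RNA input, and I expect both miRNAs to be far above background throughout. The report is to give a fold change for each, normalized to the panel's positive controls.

I remember that a panel can miss an abundant neuronal miRNA, which distorts shares and ranks and calls for an estimate from qPCR. Would that touch my answer? I am comparing each well-detected miRNA with itself across media, and my scaling comes from the positive controls. The miRNA total never enters the calculation, so neither does anything missing from it. I will normalize as requested, divide the mean count in the new medium by the mean in the old, and report both fold changes with their uncertainty.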